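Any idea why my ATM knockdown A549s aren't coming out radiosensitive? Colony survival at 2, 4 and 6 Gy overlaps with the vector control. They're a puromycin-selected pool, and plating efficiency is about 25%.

My best bet is that the pool still has enough ATM. A little kinase supports a lot of signaling, and puromycin resistance doesn't guarantee knockdown. Poorly silenced cells can also take over with passage and will dominate the surviving colonies.

Blot the current passage for ATM, and for phospho-KAP1 S824 and phospho-CHK2 T68 30 to 60 minutes after 2 to 4 Gy. Include vector cells treated with 10 µM KU-55933 to show what real inhibition looks like. If signaling persists in the knockdown, try early passage cells with a better hairpin or, preferably, make a CRISPR knockout and test two or three clones.

The other possibility is that the assay is hiding a difference. Add the inhibitor to your next clonogenic from an hour before irradiation until 24 hours after, which should clearly sensitize A549. If it does, the knockdown is the problem. If it doesn't, check the delivered dose and your scoring, counting only colonies of at least 50 cells after 10 to 14 days.

Your plating efficiency is a little low for A549 but workable, provided each line is normalized to its own unirradiated control. Seed two densities per dose, going up to 20,000 or more cells at 6 Gy with inhibitor, so you still have colonies to count.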